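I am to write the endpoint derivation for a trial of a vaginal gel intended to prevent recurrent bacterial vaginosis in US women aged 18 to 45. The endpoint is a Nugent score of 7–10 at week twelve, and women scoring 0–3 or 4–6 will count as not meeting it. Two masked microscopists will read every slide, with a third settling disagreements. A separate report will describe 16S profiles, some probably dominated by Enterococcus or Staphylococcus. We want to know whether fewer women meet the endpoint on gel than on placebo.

The mention of those two genera makes me pause. In nonpregnant US women of this age, communities dominated by either often score 0–3, although adding up points for absent lactobacilli would suggest an intermediate result. That would matter if I were filling in scores from profiles, or describing everyone with a low score as Lactobacillus-dominated. I would then need to separate those subtypes and check them against paired smears.

Am I converting in either direction? Every slide will be read directly, and the endpoint is the score itself. A woman who scores 2 has not scored 7–10, whichever organism leads her profile. Nothing in that classification says what dominates her community, so I have nothing to correct and no need for a subtype table.

I will take the adjudicated week-twelve score, code 7–10 as 1 and 0–6 as 0, and compare the proportions between arms with a confidence interval. The column will be headed "Nugent 7–10", and women scoring 0–3 will count as not meeting the endpoint, just as the protocol says.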